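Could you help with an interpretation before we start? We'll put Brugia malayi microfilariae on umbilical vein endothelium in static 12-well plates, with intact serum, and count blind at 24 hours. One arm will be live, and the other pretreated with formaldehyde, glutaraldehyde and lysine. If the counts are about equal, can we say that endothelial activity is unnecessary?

That claim would depend on a single comparator whose preparation changes more than one thing. If a procedure removes one source of signal while creating another, a real effect can disappear. Geochemists face this when fresh rock serves as the blank for weathering: crushing probably makes it unusually extractable, masking the products formed later.

Your mixture could remove an active component of attachment while adding artificial adhesion. Equal totals would then persuade you that the cells contribute nothing, whether or not that is true.

Aldehyde fixation, including that recipe, can lift adherence tenfold or more, although the rise may be smaller when serum already promotes strong binding. The mechanism is unsettled and other labs' findings are inconsistent, so check it in your system, treating fixation as a separate surface change.

Base your claim on unfixed cells given sodium azide for two hours at 37°C, followed by five warm washes. Titrate the dose, verify inactivity and coverage after washing and at 24 hours, and confirm worm motility. Call ongoing metabolism unnecessary only if the 90% interval for the azide-to-live ratio fits inside your preset equivalence margin.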